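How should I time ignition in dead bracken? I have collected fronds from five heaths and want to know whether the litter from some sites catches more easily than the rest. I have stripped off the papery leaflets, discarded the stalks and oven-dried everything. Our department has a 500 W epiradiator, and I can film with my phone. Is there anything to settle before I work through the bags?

Most people would start by tipping the leaflets straight onto the disc. Dry, papery tissue heats so fast that it may flame on contact, giving every heath a delay near zero. The sites would then look alike whatever their true differences, and neither slow motion nor more bags would be likely to help.

Reduce the heating by fixing 2-mm wire mesh roughly 1 cm above the disc. Look for 370–400 °C on a thermocouple at the bare mesh, with a steady vertical airflow of 0.1 m/s. Load 0.2 g in 2-cm pieces, count the frames from placement to first flame, and divide by the frame rate.

Expect a few seconds if bracken behaves like grass. The settings come from limited work on grasses, so first try spare material from your flimsiest and sturdiest fronds. The quickest should take clearly longer to light than to load, and the slowest should still flame. Move the mesh up for instant flames or down for smouldering, then use that one height for all five heaths.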